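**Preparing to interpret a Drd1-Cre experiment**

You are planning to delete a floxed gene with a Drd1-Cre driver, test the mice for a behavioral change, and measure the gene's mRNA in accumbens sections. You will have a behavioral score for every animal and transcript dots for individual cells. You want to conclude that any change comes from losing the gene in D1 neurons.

**What can go wrong.** D2 neurons may lose the transcript too, and examining only D1 cells will miss it. This happens with floxed Sulf1 and one GENSAT Drd1-Cre line in the adult male shell, where most neurons of both types score negative. That knowledge comes from a single weak mRNA probe. For other genes, lines, regions or females, treat it as something to test.

**What to do.**

1. Collect three conditional, three Cre-negative and three germline-null mice. Co-label the deleted exons, Drd1 and Drd2, handling all tissue together.
2. Derive the threshold from controls and nulls, and improve the assay if they overlap. Background will not be zero. A weak probe overhanging retained exons can make roughly one null cell in five positive when a single dot counts.
3. Score both populations blind. Include dots per cell so that partial loss stays visible.
4. Compare each population with its counterpart in the reference animals. This is the decisive step. Accept selectivity in that region when D1 matches nulls and D2 matches controls.

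**If both populations fall.** Withhold the D1-only claim. Staining cannot tell you whether Cre deleted the gene in developing D2 cells or those cells reduced expression of an intact copy, and the matter is unresolved even for Sulf1. Quantify excision in sorted D2-only cells, expecting a little from contaminating D1 cells, and check tail DNA for germline deletion.

Where D2 excision is widespread without germline deletion, try deleting only in adult D1 neurons. This is not a proven fix, so repeat the steps above. Where D2 DNA is mostly intact, changing driver or timing may leave the problem in place.

**What to report.** A properly controlled deficit still shows that the gene is needed for the behavior. Make that claim, and name D1 neurons alone only after showing that D2 expression is preserved.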